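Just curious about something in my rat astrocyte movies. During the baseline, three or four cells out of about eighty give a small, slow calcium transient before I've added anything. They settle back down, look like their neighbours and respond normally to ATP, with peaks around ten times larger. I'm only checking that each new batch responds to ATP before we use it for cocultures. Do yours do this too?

Occasional spontaneous calcium transients are normal in cultured rat astrocytes, and three or four cells out of eighty is unremarkable. They usually reflect IP3-mediated release from internal stores and can happen without neurons or any added stimulus.

Since yours settle, look healthy and give ATP peaks around ten times larger, they don't affect your batch check. Keep those cells in the count, and if you calculate ΔF/F, take the baseline from a quiet stretch so a transient doesn't shrink the apparent response. A batch behaving like this passes your ATP check and can go into the cocultures.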